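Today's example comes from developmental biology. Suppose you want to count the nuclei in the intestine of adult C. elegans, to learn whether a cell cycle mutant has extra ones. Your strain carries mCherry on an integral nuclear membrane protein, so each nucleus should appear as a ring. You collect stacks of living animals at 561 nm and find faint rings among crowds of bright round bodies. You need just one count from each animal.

Those round bodies are largely gut granules, and they glow even in worms with no tag. Raise your threshold and you lose the faint rings first.

The remedy sounds wrong, but you should briefly cook the worms. Put rinsed adults in a tiny volume, add about a milliliter of water at 95°C, and cool them promptly. Test times from a few seconds up to a minute, and take the briefest that darkens the granules. Leave out levamisole, since it can elongate nuclei during fixation. Nobody knows why the granule signal disappears, but mCherry can keep shining.

Now, ask where your tag is attached. Ours is anchored in the nuclear membrane, so it should stay put. Had we labeled the nuclear interior, the cytosol, mitochondria or a peripheral membrane protein, we would image live, because those patterns fade or scramble. The lumen also changes shape.

This has not been widely tested. Before counting, put heated and living siblings under identical settings, include untagged animals, and make sure the rings keep their brightness and form.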